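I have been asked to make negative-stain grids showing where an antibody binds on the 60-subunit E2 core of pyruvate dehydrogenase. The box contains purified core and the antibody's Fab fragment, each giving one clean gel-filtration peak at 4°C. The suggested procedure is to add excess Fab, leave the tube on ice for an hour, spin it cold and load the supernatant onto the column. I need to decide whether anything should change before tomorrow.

Could that spin remove my complex? It can when a highly multivalent particle meets a binder with two arms. BAFF 60-mer and the Fc fusion atacicept, for instance, precipitate together on ice and leave only free receptor above the pellet. With such a pair I would test whether warming clears the sample and, if so, redissolve the pellet and run the column at room temperature.

My binder, though, is a Fab. It has one binding site and cannot join one core to another. Both components also behave well in the cold, so I have no reason to rearrange the procedure.

I will add about two Fabs per E2 subunit, incubate for an hour on ice and clarify at 4°C. The supernatant goes onto the cold column, where the decorated core should emerge well ahead of spare Fab. I will check that peak for both proteins by SDS-PAGE, dilute it to roughly 20 µg/ml and stain with uranyl formate. A grid of the core alone will help me recognize the added density.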